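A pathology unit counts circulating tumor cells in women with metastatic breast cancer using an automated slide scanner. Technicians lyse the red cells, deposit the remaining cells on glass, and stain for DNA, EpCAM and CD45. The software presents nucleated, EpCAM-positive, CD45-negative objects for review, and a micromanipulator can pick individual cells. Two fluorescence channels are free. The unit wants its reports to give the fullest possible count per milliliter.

The reviewer never sees a CD45-positive candidate, because the software has already rejected it.

**1. Why does that matter?**

Real tumor cells can display CD45, which they can pick up from leukocyte vesicles within hours. The rule may hide a small minority or most of them, depending on the patient and laboratory, so no fixed multiplier repairs the count.

**2. How should the slides be stained and scored?**

Start with fresh blood and add a viability dye before any fixation. In the other free channel, combine CD3, CD14, CD16, CD19, CD20 and CD56, leaving out anything the tumor itself expresses. Keep CD45 apart from this lineage mixture.

Select single, viable, nucleated cells, including those as small as leukocytes. Set the EpCAM cutoff with fully stained healthy blood and a control lacking only that antibody. Accept lineage-negative, EpCAM-positive cells, and then label each as CD45-negative or CD45-positive.

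Send lineage-positive, EpCAM-positive objects to a separate gallery, since tumor cells may also bear CD3, CD14 or CD16. Inspect these and all CD45-positive candidates for two touching cells. Ideally, pick cells for copy-number profiling, expecting alterations in tumor cells and flat profiles in the patient's leukocytes. Pick spares, because most may fail sequencing.

Add both lineage-negative counts to the verified lineage-positive count, divide by the milliliters of blood scanned, and list each component.

**3. What would make the result trustworthy?**

Score an equal volume of healthy blood to find each category's background. Test recovery with tumor cells grown for about 16 hours across a permeable insert from leukocytes, confirming that they gain CD45 and stay lineage-negative. Ordinary spiked cells lack CD45 and would pass even the faulty rule.

Genomic support for the added categories is still slight. EpCAM-negative cells and clusters remain uncounted, and prognostic cutoffs for conventional counts do not apply to the total.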